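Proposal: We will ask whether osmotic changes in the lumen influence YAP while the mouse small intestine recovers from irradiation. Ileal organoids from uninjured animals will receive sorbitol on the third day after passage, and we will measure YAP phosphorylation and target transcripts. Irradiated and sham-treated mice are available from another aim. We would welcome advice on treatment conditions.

Review: The unstated quantity is the size of the disturbance being imitated. It is easy to fill such a gap from a published protocol, but protocols favour conspicuous effects, and a dose-response curve may dip before it climbs. A point on the climb says little about the dip.

Here the literature would suggest 0.2 to 0.5 M sorbitol, which increases inhibitory YAP phosphorylation. If the irradiated ileum changes only modestly, you might assign its osmolality the wrong role.

In cell lines, 0.1 M for 20 minutes can decrease that phosphorylation and induce YAP targets, acting through OXSR1. This matches the rise in colon regenerating after DSS colitis. However, laboratories disagree about the response, and neither it nor the osmotic rise is assured in your system.

Begin with osmometry of ileal contents from irradiated and sham mice at several stages. Convert any excess directly, so that 80 mOsm/kg would become 80 mM added sorbitol. Place that dose within a series of 0, 0.05, 0.1, 0.2 and 0.4 M, harvest comparable organoids at 20 minutes, and only afterwards vary the duration.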